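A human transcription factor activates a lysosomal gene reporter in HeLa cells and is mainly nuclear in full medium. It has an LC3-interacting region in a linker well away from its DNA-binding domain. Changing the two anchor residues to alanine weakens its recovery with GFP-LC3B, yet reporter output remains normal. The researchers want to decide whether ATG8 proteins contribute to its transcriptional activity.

Two mechanisms generate these observations. Either transcription needs no ATG8, or the mutant still binds other paralogs that substitute for LC3B. Both predict a faint LC3B pull-down and a bright reporter, so repeating those assays cannot separate them. Their predictions diverge once binding to the entire family is reduced.

Because neighboring contacts may preserve binding, build a deletion spanning the core and C-terminal flank, initially −1 through +8. That window rests on limited evidence and may need moving. Compare FLAG-tagged wild type, alanine mutant and deletion against GFP and all six GFP-tagged human ATG8s, extracting nuclei thoroughly. For each paralog, calculate:

B = eluate FLAG / (input FLAG × eluate GFP).

A mutant is informative about independence only if B(mutant)/B(wild type) is reproducibly small for every partner of wild type.

Now repeat the reporter and test rescue with both mutants. Activity that survives family-wide loss of binding favors independence. Activity that falls with binding favors dependence, provided abundance, localization, turnover and DNA binding are intact. Confirm by depleting paralogs individually, since losing a relevant one should affect wild type more than the deletion.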